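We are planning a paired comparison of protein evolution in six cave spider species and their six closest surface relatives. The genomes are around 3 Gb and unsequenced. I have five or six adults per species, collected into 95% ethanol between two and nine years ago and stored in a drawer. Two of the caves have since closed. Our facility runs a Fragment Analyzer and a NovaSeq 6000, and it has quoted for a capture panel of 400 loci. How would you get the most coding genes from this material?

The detail that matters is that your spiders went into 95% ethanol. Dehydration probably slows RNA degradation enough to leave overlapping fragments even after years in a drawer, so try transcriptomes first. You could recover a few thousand shared genes, with BUSCO recovery nearing 90%, whereas the panel stops at 400 loci. Pilot the following on a few animals, including a nine-year-old specimen.

1. Keep a voucher of each species, because extraction consumes the animal. Dry another individual on filter paper and grind it whole in a tube over liquid nitrogen.
2. Isolate total RNA using 900 µl of TRIzol and 8 µl of glycogen carrier, increasing the volumes for large spiders.
3. Run a high-sensitivity RNA assay on your Fragment Analyzer and pick the best overall size distributions. Many arthropods have a natural break in their 28S rRNA that makes integrity scores misleading.
4. Make and amplify cDNA with a low-input kit, and build Nextera XT libraries.
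5. Retain 500–700 bp fragments by two-sided bead cleanup. Request 250 bp paired ends on an SP flow cell.
6. Assemble with Trinity or rnaSPAdes, cluster with CD-HIT at 90% identity, and predict coding regions from the longest transcripts. Discard prey and microbial sequences.
7. Search curated arachnid OrthoDB groups with HaMStR at an E-value below 1e-20, and cross-check against de novo OMA groups. For the tree underlying your comparisons, use alignments of at least 200 amino acids with no more than 50% missing data.
8. Tally complete and fragmented BUSCOs separately, inspect coverage for 3′ bias, and subsample the reads to learn whether deeper sequencing would add genes.

How often extractions fail is not known, so guard your spares, especially those from the closed caves. Fall back on capture for species that fail repeatedly. Use these data for sequence comparisons, since their reliability for expression levels has not been established.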